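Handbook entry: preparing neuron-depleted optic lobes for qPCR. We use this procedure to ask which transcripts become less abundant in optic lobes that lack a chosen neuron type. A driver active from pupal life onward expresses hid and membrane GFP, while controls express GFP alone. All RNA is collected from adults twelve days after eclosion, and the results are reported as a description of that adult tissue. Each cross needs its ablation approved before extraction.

Approve the cross by imaging adults at the collection age. Adult images are inadequate when an experiment requires neurons to be gone during development, because death and clearance after hid expression can take days. About half of the membrane signal may linger two days after onset, and drivers for that work must be compared in pupae. This procedure requires absence only on day twelve, so the ordinary endpoint check answers the question.

1. Raise both genotypes at the same temperature and density, and match them for sex. These factors can alter driver activity and transcript levels.

2. On day twelve, set aside several flies from each batch for imaging, and freeze dissected lobes from the rest. Siblings of the same age represent the tissue that will be extracted.

3. Fix the imaging samples together and counterstain the neuropil. Shared processing keeps staining differences from looking like cell loss.

4. Image the same anatomical region and depth with fixed settings, because brightness varies with position in the brain.

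5. Calculate R = mean GFP / mean counterstain for every brain. The ratio helps correct for overall differences in brightness.

6. Calculate loss = 1 − mean R(ablated) / mean R(control). Use day-twelve controls, since reporter expression may change with age.

7. Count somata wherever GFP remains, and inspect the neuropil layers. Surviving cells still contribute RNA, while gross damage would alter many unrelated transcripts.

8. If loss is nearly complete and the structure is preserved, extract the RNA and run the qPCR as usual. Any suitably specific driver that passes is acceptable, however quickly it acted in the pupa.

9. Record the loss together with the age at which it was measured, so that readers know which tissue it describes.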